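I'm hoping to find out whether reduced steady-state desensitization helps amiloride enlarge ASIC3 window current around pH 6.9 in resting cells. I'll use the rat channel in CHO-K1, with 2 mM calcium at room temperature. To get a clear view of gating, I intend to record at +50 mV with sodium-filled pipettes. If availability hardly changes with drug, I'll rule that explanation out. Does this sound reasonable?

You could reject it wrongly. Amiloride's acidic shift in desensitization, about half a pH unit at −70 mV with 1 mM, all but disappears under your conditions, probably because the pore is involved.

Record at both voltages with matching pipette solution and calcium. Give 20 seconds at pH 6.9, with and without 1 mM amiloride, then test at drug-free pH 6, normalizing to steps from pH 8. Check that controls desensitize similarly, and try longer conditioning because amiloride slows onset. Judge your explanation by the protection at −70 mV.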